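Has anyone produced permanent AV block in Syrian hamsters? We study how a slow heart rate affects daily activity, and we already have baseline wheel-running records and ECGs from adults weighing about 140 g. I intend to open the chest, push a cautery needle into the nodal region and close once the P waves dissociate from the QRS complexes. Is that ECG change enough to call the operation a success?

Calling success that early would count animals that are about to bleed to death or regain conduction. A live needle tends to bond to heart muscle and tear it coming out.

Lasting block needs no puncture. Touch a smoothly rounded tip, roughly 0.8 mm wide, to the surface between the fat pad and aorta, sparing the vessel, and coagulate briefly. In rats, a 2 mm tip generally catches the aorta and kills.

Even rat results vary by lab, so check the fit in hamster cadavers, pilot your power settings, and count month-long block among every animal operated on.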